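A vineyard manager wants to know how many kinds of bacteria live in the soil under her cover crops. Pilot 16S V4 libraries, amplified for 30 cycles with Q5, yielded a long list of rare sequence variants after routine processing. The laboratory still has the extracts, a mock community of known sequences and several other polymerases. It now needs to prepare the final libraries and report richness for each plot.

Observed richness counts real sequences plus surviving artefacts. Miscopied bases mostly disappear during denoising. Chimeras, formed when unfinished strands prime on related templates, often escape filtering and count as extra organisms. A credible count therefore depends on limiting chimera formation, which Q5's fidelity does not predict.

Amplify and sequence the mock with each enzyme. Generate all two-parent chimeras of its references, and flag reads at least three bases closer to a chimera than to any reference. Compare 100 × flagged reads / total reads, and prepare the final libraries with a low-scoring enzyme whose yield and denoised errors are acceptable.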